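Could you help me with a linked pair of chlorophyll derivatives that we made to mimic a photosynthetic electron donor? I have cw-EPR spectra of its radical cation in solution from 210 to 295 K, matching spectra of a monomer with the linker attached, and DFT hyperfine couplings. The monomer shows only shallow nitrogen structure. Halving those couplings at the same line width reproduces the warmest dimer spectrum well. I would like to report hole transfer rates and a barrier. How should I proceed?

A quick analysis would probably give you rates that are too high, or wrongly declare exchange to be in the fast limit. Your monomer's width contains unresolved proton couplings, and hopping narrows their contribution by up to √2. Finite hopping also broadens lines. The two effects can cancel, so your good fit does not justify a nitrogen-only exchange model.

Start by comparing the near-infrared bands of monomer and dimer. EPR narrowing alone cannot distinguish hopping from coherent delocalization, for which this plan does not apply.

Keep your linker-bearing monomer and fit its resolved couplings. Then make the essential measurement, which is frozen-solution ¹H ENDOR of both compounds, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings to the dimer.

Simulate the ENDOR before trusting your DFT, which may put too much spin on the linker. If they disagree, fit the fraction of spin on the core, keep the DFT pattern within each fragment, and recalculate the tensors with distributed point dipoles. Those tensors are traceless, so add contact terms, for instance rescaled DFT values.

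Put the largest isotropic proton couplings into the exchange model with the nitrogens, letting each nucleus couple only while the hole is on its site. At every temperature, refit the monomer's residual width using that model with negligible exchange. Your old width would count the protons twice.

Now fix those widths and fit only the rate to each dimer spectrum. Take your uncertainty from the rates that raise the root-mean-square deviation by 5%.

Before the Eyring analysis, measure a fully delocalized dimer of similar size, and drop any temperatures where slow tumbling broadens it.

This approach has been tested very little, and the cancellation and direction of bias are theoretical inferences. Fit with and without protons to see how much your own rates move.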